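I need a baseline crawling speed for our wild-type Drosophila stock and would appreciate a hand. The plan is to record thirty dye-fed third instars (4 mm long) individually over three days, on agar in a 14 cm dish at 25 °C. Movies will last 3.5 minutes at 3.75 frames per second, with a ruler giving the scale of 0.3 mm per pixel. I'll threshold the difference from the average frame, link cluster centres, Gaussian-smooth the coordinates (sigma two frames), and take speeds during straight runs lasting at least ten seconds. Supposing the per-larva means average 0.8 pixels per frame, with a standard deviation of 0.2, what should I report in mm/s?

Centroid tracking gives speed from the distance between successive positions, so pixel jitter tends to inflate it. Gaussian smoothing reduces that jitter by replacing each position with a weighted average of its neighbours. For steady movement along a straight line, that average lies on the same line and advances at the same rate. Real distance is lost mainly where the path bends sharply within the smoothing window.

Your sigma of two frames is about 0.53 seconds, during which a larva travels roughly 0.5 mm, an eighth of its body length. The runs you measure are straight and last at least ten seconds, covering roughly 9 mm or more. Smoothing will soften the surges of individual peristaltic strides and slightly blur the ends of runs, but it will leave the mean forward speed essentially intact.

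The conversion is therefore direct: 0.8 pixels per frame × 0.3 mm per pixel × 3.75 frames per second = 0.90 mm/s. The same factor turns the standard deviation into 0.225 mm/s. With thirty larvae, the standard error is about 0.04 mm/s and the 95% confidence interval is approximately 0.82–0.98 mm/s.

Report a straight-run crawling speed of 0.90 ± 0.23 mm/s (mean ± SD, n = 30) for dye-fed third instars on agar at 25 °C, and give the frame rate, smoothing width and run criterion in the methods. That is a reasonable speed for wild-type larvae.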